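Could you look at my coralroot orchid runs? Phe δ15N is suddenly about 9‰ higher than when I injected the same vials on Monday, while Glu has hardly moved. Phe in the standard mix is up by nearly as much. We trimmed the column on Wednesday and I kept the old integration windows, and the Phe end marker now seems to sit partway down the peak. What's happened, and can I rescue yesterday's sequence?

The old window is almost certainly cutting off the Phe tail, and you should be able to rescue the sequence by reintegrating. The isotope ratio changes across a peak, with the heavier molecules typically arriving slightly earlier, so losing the tail makes the result too high. The matching shift in your standard fits this.

- Copy the raw files, then reset the Phe limits to cover the whole peak, using the 29/28 ratio trace as a guide.
- Check that the background is taken from clean baseline, and inspect the other amino acids, including Glu.
- Reprocess standards and samples with the same rules, then redo the calibration. Don't just subtract 9‰, because the error depends on how much of each peak was lost.
- Accept the run if the standards are back within your usual tolerance and the samples match Monday's to about 1‰.

Trimming normally brings peaks earlier, so a clipped end is a reason to overlay Monday's trace. If Phe is later but still symmetrical, check the flow and the column length entered in the method. If it now tails, suspect a ragged cut or poor seating, and recut, reinstall and leak-check the column.

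You only need to reinject if Phe overlaps a neighbour or the standards remain off. Keep the vials capped in the freezer until you know.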